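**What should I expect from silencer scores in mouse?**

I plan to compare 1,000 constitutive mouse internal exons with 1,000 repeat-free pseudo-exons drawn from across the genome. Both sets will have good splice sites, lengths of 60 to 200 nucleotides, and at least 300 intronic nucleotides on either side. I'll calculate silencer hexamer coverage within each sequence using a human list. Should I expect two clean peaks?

**Best answer**

Probably not. You're pooling measurements that sit on different baselines, and variation among baselines smears out a difference that may be clearer locally.

Your baseline is the silencer content of each region. Pseudo-exons in silencer-poor introns will look exon-like, and real exons in rich regions will look worse than they are. Expect heavy overlap, which could make you underrate the list.

Human exons are generally depleted of silencers relative to their own flanks, unlike most pseudo-exons, so test that contrast in mouse. Measure coverage in the exon without its terminal 3 nucleotides at either end (De), and across 100 nucleotides per flank (Di), excluding the nearest 20 upstream and 6 downstream. Plot (De − Di) / max(De, Di). If mouse behaves similarly, exons should centre around −0.4 and pseudo-exons around zero, still overlapping. Compare ROC curves for both scores to see whether separation improves.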